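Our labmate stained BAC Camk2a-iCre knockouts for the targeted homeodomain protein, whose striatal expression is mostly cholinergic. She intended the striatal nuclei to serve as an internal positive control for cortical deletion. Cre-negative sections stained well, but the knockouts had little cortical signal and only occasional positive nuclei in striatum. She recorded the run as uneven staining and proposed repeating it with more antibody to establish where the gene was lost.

Co-stain both genotypes for choline acetyltransferase (ChAT), then compare ChAT cell density and the fraction of those cells retaining the protein. Normal density with mostly blank nuclei indicates deletion in surviving interneurons. These cells make a poor positive control because this driver extends beyond projection neurons to about 80% of them. Efficient deletion should therefore remove some 80–90% of her positive striatal nuclei, and extra antibody cannot bring them back. Few data underpin those percentages, so she should also verify recombination in her colony with a ChAT-stained Cre reporter cross.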